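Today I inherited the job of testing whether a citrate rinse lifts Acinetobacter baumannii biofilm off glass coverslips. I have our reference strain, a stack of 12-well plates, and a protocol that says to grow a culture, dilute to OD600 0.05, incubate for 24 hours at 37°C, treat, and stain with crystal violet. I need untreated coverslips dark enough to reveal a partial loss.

The words "grow a culture" hide my main decision. I would normally reach for the shaker and trust dilution to even things out, but the starter's conditions carry through, and shaking would probably cost me much of my biofilm. I will keep the tubes motionless at 37°C for about 24 hours, mixing only just before dilution. I don't know how large the benefit is for our strain, so I will first compare three still and three shaken cultures at matching age and OD. I am also writing "no agitation" into the starter step.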